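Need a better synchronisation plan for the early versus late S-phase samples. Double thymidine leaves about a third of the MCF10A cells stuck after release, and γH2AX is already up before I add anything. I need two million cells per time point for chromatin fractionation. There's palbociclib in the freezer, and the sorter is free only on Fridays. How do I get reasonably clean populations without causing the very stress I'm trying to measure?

Use the palbociclib. MCF10A cells respond well, and it holds them in G1, where there are no forks to stall. Plate them sparsely enough to stay below 70% confluence, and treat with about 200 nM for 20 to 24 hours. Higher doses and longer arrests impair release and can cause replication stress themselves. Wash three times with warm medium, then release into complete medium with fresh EGF.

First run a small pilot with 100, 200 and 500 nM, sampling every two hours from 4 to 18 hours after release. Give a 20 minute EdU pulse and measure DNA content and γH2AX, comparing with asynchronous EdU-positive cells, since S phase alone raises γH2AX. Choose the lowest dose that arrests well. Expect early S at roughly 6 to 8 hours and late S at 12 to 14.

Allow one or two 15 cm dishes per time point, and keep an aliquot of each harvest to check purity. Staggering the releases lets you fractionate everything together.

If late S is too mixed, time a release for Friday and sort on Hoechst, checking that the dye doesn't raise γH2AX. If release is poor, try withdrawing serum, EGF and insulin for 24 hours instead, accepting a later, broader S-phase entry.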